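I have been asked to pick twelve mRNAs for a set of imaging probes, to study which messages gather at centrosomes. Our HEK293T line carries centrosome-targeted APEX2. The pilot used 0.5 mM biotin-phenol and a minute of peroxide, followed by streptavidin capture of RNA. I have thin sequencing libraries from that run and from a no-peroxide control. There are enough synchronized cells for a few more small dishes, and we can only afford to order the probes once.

I should relabel with 5 mM biotin-aniline before choosing anything. The pilot's dose was inherited from protein work and sacrifices RNA yield, so my shortlist could reflect sampling noise. Tenfold more biotin-phenol would bring in distant transcripts, whereas concentrated biotin-aniline should raise recovery and stay local.

I'll load for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extraction follows immediately, then DNase and capture.

I can't assume the gain at centrosomes, so I'll first compare 0.5 and 5 mM biotin-aniline by RT-qPCR. The higher dose stays if recovery of centrosomal PCNT mRNA rises and its ratio to nuclear XIST recovery holds.

Centrosomes are open to the cytosol, so a no-peroxide control cannot separate residents from passersby. I'll sequence identically labeled cytosolic APEX2 cells and set the enrichment cutoff by ROC analysis of known positives and negatives. Then I can choose twelve candidates for single-molecule FISH.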